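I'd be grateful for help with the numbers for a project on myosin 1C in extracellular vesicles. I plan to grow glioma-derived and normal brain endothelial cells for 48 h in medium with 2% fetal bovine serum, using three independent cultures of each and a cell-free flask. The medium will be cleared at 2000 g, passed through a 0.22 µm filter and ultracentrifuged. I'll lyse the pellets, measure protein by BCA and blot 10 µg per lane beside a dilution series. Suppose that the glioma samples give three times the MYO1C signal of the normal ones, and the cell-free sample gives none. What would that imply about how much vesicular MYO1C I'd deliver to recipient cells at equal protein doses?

Equal protein loading makes the blot a measure of MYO1C per microgram of pellet, which is the same basis on which the doses would be set. Provided the threefold difference is read from the dilution series, it carries over directly to the dose.

Serum does more than feed the cells, since even at 2% it contributes bovine vesicles and proteins that sediment and register in the BCA assay. The negative cell-free sample shows that it supplies no detectable MYO1C, but it could still make up much of the pellet protein. If glioma cells release more vesicles over that fixed background, their pellets could be richer in MYO1C without each vesicle carrying more. This could matter greatly for a claim about loading per vesicle, but the same background is present in both the lane and the dose, so it leaves the dose ratio intact.

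Ultracentrifugation can also collect non-vesicular aggregates. To erase the difference, these would have to carry about two thirds of the glioma MYO1C while contributing almost none in the normal samples. That is unlikely from healthy cultures. MYO1C binds membrane phosphoinositides and is a natural vesicle passenger, the clearing spin and filter remove most debris, and free myosin sediments poorly. The filter also removes larger vesicles, so the result describes the small-vesicle fraction, which is the material being dosed anyway. Density flotation could confirm membrane association if needed.

At equal protein doses, the glioma preparation should therefore supply about three times as much vesicle-associated MYO1C, so 10 µg of it would match roughly 30 µg of the normal preparation. Doses should come from intact pellets prepared identically, with an aliquot lysed for the same BCA assay. The threefold figure describes the amount offered to recipient cells, while the amount entering them also depends on uptake.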